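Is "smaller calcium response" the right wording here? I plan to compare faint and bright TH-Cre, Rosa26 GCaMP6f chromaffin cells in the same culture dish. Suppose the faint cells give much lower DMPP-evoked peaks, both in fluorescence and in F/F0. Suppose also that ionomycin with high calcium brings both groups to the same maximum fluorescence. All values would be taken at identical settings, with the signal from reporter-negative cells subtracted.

Yes, that wording fits. A small ratio alone would be ambiguous, because in patchily labeled TH-Cre chromaffin cultures, barely fluorescent cells give seven- to eightfold lower DMPP ratios with ordinary kinetics, possibly through weak expression. That is why one checks indicator level, or uses Sox10-Cre for complete labeling.

Equal saturated fluorescence supplies that check and rules out weak expression in your cells. DMPP takes the faint group to a lower fraction of the same maximum. Report a smaller calcium response, and show the saturation values beside it.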